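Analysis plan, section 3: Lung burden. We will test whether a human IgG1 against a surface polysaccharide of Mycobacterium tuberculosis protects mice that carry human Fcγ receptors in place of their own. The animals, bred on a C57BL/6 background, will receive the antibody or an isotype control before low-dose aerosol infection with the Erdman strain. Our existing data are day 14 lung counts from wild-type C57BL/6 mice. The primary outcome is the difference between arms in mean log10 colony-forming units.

Lungs will be collected on day 21. We will not retain day 14, because untreated humanized mice can carry fewer bacteria than wild-type mice at that point and catch up by about week four. Low control counts could hide protection. To maintain exposure, each mouse will receive 50 μg intraperitoneally one day before infection and again on day 10. Harvest will still precede the anti-human IgG response expected at four to five weeks. Because day 21 is a default resting on limited evidence, we will confirm that control burdens leave room to measure the expected reduction.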